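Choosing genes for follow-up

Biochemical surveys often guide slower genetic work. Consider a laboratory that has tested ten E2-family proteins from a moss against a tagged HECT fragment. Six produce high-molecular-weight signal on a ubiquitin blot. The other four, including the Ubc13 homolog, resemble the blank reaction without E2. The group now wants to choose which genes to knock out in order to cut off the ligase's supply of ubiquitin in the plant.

Blot signal accumulates whenever conjugates form, whatever route the ubiquitin took. An added protein may therefore promote signal without being a carrier. Truncated GST-HUWE1, for instance, can respond to an unchargeable E2 variant while remaining silent without E2. Evidence for this is limited, so the moss fragment needs its own test before knockouts are chosen.

Incubate each candidate briefly with E1, ubiquitin and Mg-ATP, and require an adduct of about 8.5 kDa that is visible on a nonreducing gel and lost on reduction. Most importantly, repeat the ligase reaction with an equal amount of a folded, unchargeable mutant whose catalytic cysteine is replaced by alanine. Shortlist candidates that charge and whose signal needs that cysteine. Where the mutant also works, withhold judgment and try shorter reactions or full-length ligase.

The Ubc13 homolog cannot yet be excluded. Assess its charging without its variant partner, assay the ligase with and without that partner, and search for monoubiquitination and unanchored chains.

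The resulting shortlist identifies donors in vitro, whose importance in the plant the knockouts can then test.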